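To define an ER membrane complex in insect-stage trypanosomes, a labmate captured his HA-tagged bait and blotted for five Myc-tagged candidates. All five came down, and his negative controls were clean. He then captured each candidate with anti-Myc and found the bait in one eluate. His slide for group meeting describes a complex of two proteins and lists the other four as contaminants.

Reporting two proteins could write off four real subunits, since members of a complex sometimes precipitate their partners one way only. He already has specific recovery, so he should accept whichever candidates repeatedly co-migrate with the bait on native PAGE. That reading needs an untagged lane, because anti-HA itself can produce a convincing large band. Detergent may also dislodge individual subunits, so an absent band calls for less detergent before any retagging, exclusion or demotion to "associated". This has not held uniformly across labs, and he should confirm it with an established subunit.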